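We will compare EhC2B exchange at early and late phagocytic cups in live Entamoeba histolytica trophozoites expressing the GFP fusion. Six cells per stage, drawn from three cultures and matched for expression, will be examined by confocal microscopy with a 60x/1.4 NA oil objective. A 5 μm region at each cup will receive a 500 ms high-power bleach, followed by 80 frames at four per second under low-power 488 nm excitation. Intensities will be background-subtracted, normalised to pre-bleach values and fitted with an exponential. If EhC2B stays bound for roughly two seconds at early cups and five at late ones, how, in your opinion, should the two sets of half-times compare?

If we follow a bleached molecule, it has to leave the cup, diffuse away and be replaced by a bright one. When release is the slowest step, the half-time is 0.69 times the mean residence time, so the question is whether another step competes.

Your 5 μm region contains free protein as well as bound. With a rough diffusion coefficient of 10 μm²/s, that free protein refills in a few tenths of a second, partly during the bleach. Transport would have to be about ten times slower, for instance through extensive rebinding, to rival release. More likely it adds a small initial jump that shortens a single-exponential fit.

Some bleached molecules stay in the cytoplasm, and imaging bleaches a few more. In a trophozoite 20 to 30 μm across, most of the pool should survive, so this mainly lowers the plateau. Pre-bleach normalisation won't correct that, but dividing by whole-cell fluorescence will.

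Finally, the cup itself can move or mature during your 20 seconds, carrying signal out of the region or adding binding sites. Movement of a few micrometres would spoil a trace, and these amoebae can manage that. However, the informative rise comes in the first several seconds, and departures are visible, so track the cup and discard those that close or leave focus.

I expect late cups to recover about 2.5 times more slowly, with half-times near 3.5 seconds against 1.4 seconds for early cups. Your frame rate resolves both, and the recording captures about 98% of the slower recovery.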